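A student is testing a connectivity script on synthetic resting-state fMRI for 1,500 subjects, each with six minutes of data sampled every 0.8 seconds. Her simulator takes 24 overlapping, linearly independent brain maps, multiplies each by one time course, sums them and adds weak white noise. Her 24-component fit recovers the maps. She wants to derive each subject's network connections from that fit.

Write the data as Y = PA + E, with maps P, time courses A and noise E. Regression gives Â = (PᵀP)⁻¹PᵀY, which equals A plus noise.

If a network contained temporally distinct subcomponents, its row of Â would blend them and could create spurious edges. That is the reason to fit 100–150 stochastic PROFUMO modes in large human cohorts. Here each map was generated with exactly one time course, so there is nothing to separate.

Keep the 24 components. Invert the lightly regularised covariance of Â to obtain Q, and calculate partial correlations as rᵢⱼ = −Qᵢⱼ/√(QᵢᵢQⱼⱼ).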